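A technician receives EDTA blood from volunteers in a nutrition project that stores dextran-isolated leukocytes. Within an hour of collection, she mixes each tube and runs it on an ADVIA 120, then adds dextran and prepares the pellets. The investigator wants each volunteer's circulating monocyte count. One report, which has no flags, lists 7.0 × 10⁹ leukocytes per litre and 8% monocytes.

Question 1. When does this analyser mistake neutrophils for monocytes because of sample preparation?

It does so after dextran sedimentation or density separation, which make neutrophils release myeloperoxidase and stain weakly. Isolated cells therefore need a differential that is independent of peroxidase.

Question 2. Could that have affected this report?

No. The technician measured fresh blood before adding dextran, and the investigator is asking about circulating cells.

Question 3. What should she report?

She should use the automated differential as usual. Multiplying 7.0 × 10⁹ by 0.08 gives 0.56 × 10⁹ monocytes per litre.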